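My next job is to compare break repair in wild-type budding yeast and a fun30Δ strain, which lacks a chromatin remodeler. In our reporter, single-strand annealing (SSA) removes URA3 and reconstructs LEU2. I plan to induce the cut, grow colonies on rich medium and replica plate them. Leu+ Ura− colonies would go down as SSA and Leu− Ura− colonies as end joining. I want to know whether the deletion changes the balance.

That second category assumes that every cell with the SSA product grows without leucine. In fission yeast fft3Δ, with an HO-cut reporter that rebuilds LEU2, most or all double negatives actually carry the SSA product. That doesn't establish the same behavior in budding yeast, but it gives me a reason to check, since the error would look just like a pathway switch.

I'll take 10–20 double negatives per strain from the rich plates and streak them to single colonies. Then I'll amplify and sequence LEU2 and the cut site, with parental and Leu+ controls. Rebuilt LEU2 with the intervening DNA gone means SSA. End joining needs its own junction, and a failed PCR stays unassigned.

If junctions match phenotypes, ordinary plate scoring stands. Otherwise, provided my picks are representative, corrected SSA = plate-scored SSA + (f × double negatives), where f is the fraction of tested clones with the SSA product. I'll correct for uninduced background and give a binomial interval for f.

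Until those sequences arrive, I'm heading the Leu− Ura− column "unassigned."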